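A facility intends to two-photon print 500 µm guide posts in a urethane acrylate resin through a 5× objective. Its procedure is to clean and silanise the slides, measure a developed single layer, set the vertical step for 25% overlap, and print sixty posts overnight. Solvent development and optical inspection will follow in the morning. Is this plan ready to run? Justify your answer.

Model answer: The procedure commits a whole batch on the strength of a test containing no layer-to-layer interface. An object that survives washing alone may still have a fringe too weak to anchor its neighbour. Here the 25% overlap might consist entirely of such fringe, since low-magnification voxels are long and may cure firmly only near the focus. The night's work could emerge shortened, crooked or detached.

That is a suspicion for this resin. However, a lactide-caprolactone methacrylate printed at 4× needs layers about five times closer than single-layer height implies, and neither more power nor slower scanning compensates. The explanation is inferred, and the factor may not transfer.

The plan therefore needs a preliminary run. Print 500 µm blocks with the production line spacing and slide treatment, varying the step from the planned value to less than a tenth of it. Develop them and image their sides. Adopt the largest step that repeatedly yields intact blocks near 500 µm, watching for overgrowth at the smallest steps. Then raise the scan speed as far as the blocks tolerate.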